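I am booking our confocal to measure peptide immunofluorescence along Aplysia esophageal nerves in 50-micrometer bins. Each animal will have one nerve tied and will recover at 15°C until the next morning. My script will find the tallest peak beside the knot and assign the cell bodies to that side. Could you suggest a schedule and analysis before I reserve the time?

Move fixation to 72 hours after surgery, and make the script search for loss. Even a confocal may find no transport peak, while fading of disconnected axons takes about three days to become dependable.

Using identical imaging settings, divide each segment's background-subtracted mean intensity by that of the matching untied segment. A ratio clearly below one marks the disconnected side, so a drop on the ganglion side means mostly peripheral cell bodies. The other ratio may stay near one. This timing is only lightly tested, so include a later group if possible.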